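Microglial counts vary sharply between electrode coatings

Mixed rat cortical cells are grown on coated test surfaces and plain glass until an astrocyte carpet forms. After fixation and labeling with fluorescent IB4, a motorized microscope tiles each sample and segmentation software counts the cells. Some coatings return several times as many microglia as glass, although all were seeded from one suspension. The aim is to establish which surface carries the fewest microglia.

The usual response is to lower the detection threshold on low-count samples, but this admits astrocyte background along with any faint microglia. IB4 can stain ramified cells too weakly to separate them from that background. A surface that merely makes microglia round and activated may therefore seem to carry more of them.

To correct the count, label all surfaces in one batch with anti-Iba1, starting at 1:800, or anti-CD11b clone OX42 at 1:50. Use a Cy5 secondary and counterstain nuclei. Adjust the dilution on glass controls until delicate processes are visible, then keep imaging settings constant. Segment nuclei and accept every one enclosed by an antibody-positive soma. Rank surfaces by that density, and list the percentage of accepted cells that are round and IB4-bright as a second result.

Confirm the diagnosis, because it rests on unquantified co-staining in mixed rat cultures. Run lectin-only detection on the glass controls, overlay the antibody channel, and calculate recovery for round and ramified cells separately. A clean no-lectin control says nothing about missed cells.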